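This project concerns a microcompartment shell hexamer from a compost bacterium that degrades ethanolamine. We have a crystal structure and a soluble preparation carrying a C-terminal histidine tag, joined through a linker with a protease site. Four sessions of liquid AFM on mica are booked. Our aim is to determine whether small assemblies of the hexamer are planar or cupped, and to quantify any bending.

The primary analysis will use uncleaved protein, deposited at pH 6.5 without divalent cations. Partly charged histidines can anchor the sheet to negative mica, and the linker probably leaves it room to bend. Cleavage may abolish adsorption. Recovering it with magnesium and more protein can produce flat sheets, so flatness under those conditions will not count as evidence of a planar assembly.

**Preparation.** We will locate the tagged face in the structure and assume provisionally that it points downward. We will apply 50–100 ng in MES, aiming for islands separated by bare mica. If nothing binds, we will lower the pH to 6.0 or add a little protein. Increments will be small because coverage can rise abruptly.

**Acquisition.** We will follow assembly by rescanning for up to about an hour, adjusting time and monovalent salt as needed. Glutaraldehyde will be omitted because it can disrupt sheets. Scans taken minutes apart will not be averaged, since patches remodel.

**Attachment check.** Layer height will be measured from adjacent mica and compared with the structural thickness. An excess on the order of a nanometer will be taken as consistent with tethering.

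**Main outcome.** Each patch will be sectioned through its center, and its slope calculated as arctan(rim rise / horizontal distance). Relief well below one protein thickness will weigh against stacking. Cupping in isolated islands will weigh against crowding.

**Controls.** As material permits, we will test a different linker or a short lysine tag to see whether any curvature persists. We will also examine whether a related hexamer with the original tag stays flat. Any cleaved sample needing different buffer and loading will be reported as differing in all those respects.

**Interpretation.** The approach has limited support, from a single protein family. A tethered layer may prove flat and will be reported as such. Conclusions will apply to assemblies on mica and will not establish their shape in cells.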